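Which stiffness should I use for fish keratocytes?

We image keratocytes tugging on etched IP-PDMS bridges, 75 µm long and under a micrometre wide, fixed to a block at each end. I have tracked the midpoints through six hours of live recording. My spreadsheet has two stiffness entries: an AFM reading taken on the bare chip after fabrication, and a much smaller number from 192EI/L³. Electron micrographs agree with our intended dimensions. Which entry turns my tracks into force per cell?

Use neither, because you need the stiffness of a submerged bridge. Slender IP-PDMS can drop to about a sixth of its dry stiffness simply on wetting, so your AFM entry would inflate the forces. Incubator warmth and a couple of days in medium change little after that.

The formula errs in the opposite direction. Wet bridges can be around eight times stiffer than simple bending theory says, and three times stiffer than finite elements without prestress. Shrinkage tension, partly relaxed by liquid, is a plausible but untested reason. Your dimensions may well be right.

Here is the procedure.

1. Print matching bridges near the substrate edge. Mount it at 90° so that the probe pushes across the thin width, as the cells do.
2. Select a calibrated tipless cantilever whose stiffness, k_c, lies within threefold of the expected wet value. A sixth of your AFM entry is a reasonable guess.
3. In liquid, record slow force curves on the rigid substrate and at midspan. Divide the first slope by the second to get S.
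4. Calculate k = k_c/[(S − 1)cos²θ], where θ is the cantilever tilt.
5. Repeat in medium at your culture temperature across six hours. Push as far as the cells pull, since linearity at small loads does not guarantee it at larger ones. If the curve bends, read forces from it directly.
6. Otherwise, use F = kδ with the live midspan deflection δ. Fixation and drying can distort bridges. Allow for greater stiffness if a cell grips near a support.
7. Keep only bridges loaded by one cell that spring back when it departs.

Do not multiply k by a large-deflection factor for untensioned beams, which exaggerates stiffening when tension dominates. Also, the factor of six is known for only one material, geometry and etch, so any forces based on it remain provisional until you finish your own measurement.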